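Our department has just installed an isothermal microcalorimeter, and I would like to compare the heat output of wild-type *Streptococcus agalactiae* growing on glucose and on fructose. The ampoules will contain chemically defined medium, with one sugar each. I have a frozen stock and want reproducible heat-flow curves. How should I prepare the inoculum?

Most people would first acclimatize the cells overnight in defined medium. However, one to three such cultures can enrich mutants of FabT, the fatty acid synthesis repressor, so the heat might come partly from mutants. Grow your starters in Todd Hewitt instead, wash twice in sugar-free defined medium, and load the ampoules immediately. Treat the first one or two doublings as adjustment. Because selection can continue inside the instrument, sequence *fabT* from the whole inoculum and each finished ampoule. Mixed peaks flag mutants, although clean traces cannot exclude variants below about 15–20%.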